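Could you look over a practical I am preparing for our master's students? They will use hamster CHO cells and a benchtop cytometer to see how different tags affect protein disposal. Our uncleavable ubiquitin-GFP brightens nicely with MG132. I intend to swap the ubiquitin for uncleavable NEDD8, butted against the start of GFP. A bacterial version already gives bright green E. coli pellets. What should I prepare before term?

First, reclone with about eight spacer residues between NEDD8 and GFP. The direct fusion barely fluoresces in mammalian cells, so your students would miss most of the accumulation. Ubiquitin fusions and bacterial pellets both glow regardless and cannot warn you. A spacer can restore the signal, although support comes from EGFP in mouse cells, so rehearse in CHO.

1. Use alanines at precursor positions 76 through 78. Check GFP blots, with and without inhibitor, for the 36 kDa fusion and little 28 kDa free GFP.
2. Give 10 µM MLN7243 for two to three hours to block ubiquitin E1 and build up protein.
3. Measure matched samples by cytometry and unsaturated blot. Divide the rise in mean fluorescence by the rise in band intensity.
4. Compare that ratio with a reliably fluorescent, destabilized GFP on the same blot. A severalfold deficit calls for another spacer or a blot-based practical.
5. Confirm rapid loss by cycloheximide chase, and blot any drug condition that looks negative, including MG132.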